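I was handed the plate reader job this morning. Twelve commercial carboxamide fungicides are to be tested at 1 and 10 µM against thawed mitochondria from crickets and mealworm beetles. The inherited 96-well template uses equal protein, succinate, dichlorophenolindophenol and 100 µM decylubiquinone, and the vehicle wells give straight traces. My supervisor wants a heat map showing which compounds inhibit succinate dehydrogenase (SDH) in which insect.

Percent inhibition by a quinone-site compound depends on how much quinone is competing with it. That holds in a well just as in a cuvette, so this template could make real inhibitors look inactive. I will read succinate:cytochrome c reductase, with the membranes providing the only quinone.

First I need to dilute both preparations to the same uninhibited SDH activity, since loading also affects apparent potency. Wells get phosphate buffer at pH 7.6, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. After preincubating with substrate and then compound, at equal DMSO, I will dispense 50 µM oxidized cytochrome c and collect slopes at 550 nm. Inhibition is 100 × (1 − v/v0), with malonate blanks subtracted from both treated and vehicle rates.

Every compound and insect also needs wells with 20 mM glycerol-3-phosphate instead of succinate. These bypass SDH, so inhibition there could mean complex III is affected. Hits get full curves on both substrates, and I will credit SDH only when the glycerol-3-phosphate IC50 is much higher.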